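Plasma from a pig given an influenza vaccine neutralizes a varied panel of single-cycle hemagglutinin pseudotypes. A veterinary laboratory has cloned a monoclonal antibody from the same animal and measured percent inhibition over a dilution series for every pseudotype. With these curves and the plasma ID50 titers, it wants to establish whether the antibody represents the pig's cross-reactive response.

Suppose only T percent of particles are susceptible to the antibody. At concentration c, with midpoint m and slope h, inhibition is y = T/[1 + (m/c)^h]. For T below 50, no IC50 exists, even if the antibody shares the plasma's specificity. Setting y = 20 instead gives IC20 = m × [20/(T − 20)]^(1/h), provided T exceeds 20.

When several fitted plateaus are low, use this value throughout. The threshold is provisional, so verify that irrelevant antibodies stay below it and weak ones stay narrow. Matching positives and a strong negative rank correlation with plasma ID50 then support shared specificity.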